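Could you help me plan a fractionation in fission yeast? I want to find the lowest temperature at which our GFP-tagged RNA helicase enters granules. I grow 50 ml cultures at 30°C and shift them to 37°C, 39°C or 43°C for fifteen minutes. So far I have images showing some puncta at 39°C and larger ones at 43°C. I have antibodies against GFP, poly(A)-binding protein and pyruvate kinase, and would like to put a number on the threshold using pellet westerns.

Run a crosslinked sample alongside the native one at every temperature. Otherwise, your threshold may mark where the association becomes strong enough to survive lysis. Proteins can leave mild-stress foci during extraction even when poly(A)-binding protein still sediments.

1. Divide each culture, including an unshifted one, as soon as the treatment finishes. Fix a little for counting puncta.
2. Harvest 25 ml immediately. Bring the other 25 ml to 1% formaldehyde with about 0.7 ml of 37% stock, working in a fume hood. Leave it in ice water for one hour, quench with 0.1 M glycine, harvest and wash.
3. Break the cells with glass beads at 4°C in 50 mM Tris-HCl pH 7.6, 50 mM NaCl, 5 mM MgCl2, 0.1% NP-40, 1 mM β-mercaptoethanol and EDTA-free protease inhibitors.
4. Remove debris at 2,000 × g and save a total sample. Centrifuge the rest at 10,000 × g, keeping both fractions. Run each spin for ten minutes at 4°C.
5. Reverse crosslinks in sample buffer for 20 minutes at 95°C, then blot.
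6. Divide each pellet-to-supernatant ratio by the ratio for unshifted cells prepared the same way.

Formaldehyde can trap bystanders, so insist on enrichment over the fixed control. If pyruvate kinase pellets, fix less and look for unbroken cells. Separately, give a culture 100 µg/ml cycloheximide ten minutes before heating, which should prevent granules that require polysome disassembly.

Read native enrichment as a stable association, and puncta with enrichment only after fixation as a probably labile one. You may therefore have two thresholds to report. Test colocalization with granule markers at each temperature, since the structures could differ.

Support for this recovery is limited and comes from budding yeast, so adjust the fixation as needed and compare the blots with your puncta counts. Reserve native material for any helicase activity assays.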